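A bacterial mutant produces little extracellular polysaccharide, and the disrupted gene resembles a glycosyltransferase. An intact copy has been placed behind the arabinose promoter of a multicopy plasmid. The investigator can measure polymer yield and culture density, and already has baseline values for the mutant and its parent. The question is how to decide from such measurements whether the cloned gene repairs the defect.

Judge rescue first without arabinose, and induce the same construct in the wild type to see whether it does harm. Both recommendations follow from how enzyme supply determines yield.

Let L be the enzyme supplied by leakage and I the extra supplied by induction. The complemented mutant contains L + I, so withholding inducer still leaves L, which may be enough. Only the empty-vector mutant represents absence.

Yield need not keep rising with enzyme. If excess suppresses production, a low reading could mean either too little activity or too much enzyme. The wild type already has enough, so a decline caused by inducing its clone exposes harm from excess.

This reasoning sets the procedure.

1. Construct wild type and mutant with either empty vector or clone.
2. Keep arabinose out of starters, and keep glucose, which reduces L, out of the assay.
3. Grow each strain at zero and 0.2% arabinose. Ideally also try 0.0002%, 0.002% and 0.02%, remembering that low doses may induce only some cells.
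4. Record growth curves and collect at comparable phases, since normalizing cannot undo a long lag. Divide yield by density.
5. At each dose, call the empty-vector wild type W, the empty-vector mutant M and the complemented mutant C. The loss is W − M and the recovery is C − M, giving percent rescue = 100 × (C − M)/(W − M).
6. Accept reproducible uninduced rescue. Discount failure wherever the clone impairs wild-type yield or growth. Increase the dose when rescue is partial and the wild type is unaffected, and use the lowest that gives nearly normal yield with normal growth.
7. If all doses fail, test one copy under its native promoter. Check another phenotype where possible, allowing it a different optimum.

Support for this suppression is limited and its mechanism is unresolved. Other genes may require induction, which is why both conditions belong in the experiment.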